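Whatever is added to make a living process observable may also change it. Anaesthetic keeps zebrafish embryos still for microscopy, but given during mild heating it abolishes the response of one heat shock reporter. The reporter probably responds to muscle activity provoked by warmth, which anaesthesia prevents.

Likewise, a signalling reporter that leaves normal fly eyes unharmed can worsen a partial gene knockdown, so that a wave of differentiation never starts. Its extra regulatory DNA possibly weakens the signal being reported.

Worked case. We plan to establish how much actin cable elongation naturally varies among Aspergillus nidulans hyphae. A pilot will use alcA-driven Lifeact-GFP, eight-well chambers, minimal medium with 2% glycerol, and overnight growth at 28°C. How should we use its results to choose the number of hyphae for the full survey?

Every pilot cell carries an observing aid on the structure being timed, and replication cannot remove a shared disturbance. Like the anaesthetic, Lifeact suppresses the activity of interest, and like the fly reporter, it seems harmless, since colonies reach normal size. The pilot would give the variance of stabilised cables.

Glycerol-level expression slows elongation roughly sixfold. Unlike anaesthetic, the label cannot be postponed, so it must be reduced. Grow and film the pilot in 2% threonine plus 0.01% glucose, which lowers expression and leaves visible cables with nearly normal dynamics. Hold inoculum, volume and growth time constant, because glucose consumption may shift expression. Confirm rates near 0.4–0.6 µm/s, and calculate the sample size from the variation within and between those cultures.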